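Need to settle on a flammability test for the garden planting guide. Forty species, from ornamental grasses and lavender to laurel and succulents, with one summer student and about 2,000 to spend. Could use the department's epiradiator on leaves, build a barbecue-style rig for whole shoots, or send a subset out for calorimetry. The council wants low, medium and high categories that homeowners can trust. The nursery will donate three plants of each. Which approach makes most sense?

I'd build the barbecue rig. Whole shoots retain the branching and dead material that drive burning, which leaf tests miss, and calorimetry would cover too few species on your budget.

Follow the published design of Jaureguiberry and colleagues: 70 cm shoots, two minutes preheating at about 150 °C, then ten seconds of blowtorch. Record ignition, burn time, maximum temperature and percentage burnt. Two shoots per plant gives 240 burns, manageable in a summer with supervision and a sheltered site.

Air-dry shoots for 24 hours, measure moisture, and burn grasses as whole clumps. Cluster the results into three categories, including gorse as a benchmark and rounding borderline species upwards.

Young nursery plants carry little dead growth, so check against mature garden specimens, especially lavender and grasses, and tell homeowners that even low-rated plants can burn.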